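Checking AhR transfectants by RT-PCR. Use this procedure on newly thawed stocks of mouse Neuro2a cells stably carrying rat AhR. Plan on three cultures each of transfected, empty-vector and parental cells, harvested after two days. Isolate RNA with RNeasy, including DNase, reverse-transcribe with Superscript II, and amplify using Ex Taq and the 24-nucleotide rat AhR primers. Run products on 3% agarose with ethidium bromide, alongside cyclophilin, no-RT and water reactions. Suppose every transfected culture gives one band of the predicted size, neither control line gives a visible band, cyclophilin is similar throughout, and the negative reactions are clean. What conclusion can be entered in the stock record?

Let's list what the transfected cells have that the controls lack, and ask whether anything besides rat AhR message could give us this band.

First, they carry the plasmid DNA. An integrated cDNA has no introns, so it would give the same product as the transcript, and only in the transfected line. Comparing with empty-vector cells wouldn't cancel that error. But we treated with DNase, and the no-RT reactions contain the same RNA preparations and stay blank. Enough residual DNA to explain the band would have shown up there, so we can dismiss it. The clean water reactions likewise argue against contaminated reagents.

Second, mouse and rat AhR are similar, so we might be amplifying the endogenous message. The parental and empty-vector cells have the same mouse gene, however, and give no band, while similar cyclophilin shows that they yielded amplifiable cDNA. Endpoint cyclophilin bands can hide modest input differences, but these would hardly divide three positive cultures from six negative ones exactly by construct. We would need both cross-reacting primers and substantially raised mouse AhR in just the line carrying the rat gene. Expression of the transgene is much the simpler explanation.

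So we can enter: "Rat AhR mRNA detected by endpoint RT-PCR in three of three post-thaw cultures harvested after two days, as a single product of the predicted size. Not detected in parental or empty-vector cells. Cyclophilin comparable; no-RT and water controls negative." We add the passage, primers and cycle number. The stock passes its check for transgene transcription, with protein level, receptor activity and the fraction of expressing cells lying outside what this assay measures.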